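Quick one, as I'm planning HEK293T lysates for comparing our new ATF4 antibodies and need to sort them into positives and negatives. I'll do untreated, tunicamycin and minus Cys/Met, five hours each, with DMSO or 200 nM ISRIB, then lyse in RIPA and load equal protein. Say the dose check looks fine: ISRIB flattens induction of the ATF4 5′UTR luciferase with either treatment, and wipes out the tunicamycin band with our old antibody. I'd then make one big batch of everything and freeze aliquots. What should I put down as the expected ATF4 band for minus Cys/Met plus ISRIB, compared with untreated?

The tempting entry is "same as untreated", since starvation signals through GCN2 and ISRIB acts downstream at eIF2B. Your tunicamycin blot would rule out inactive drug. I'd also wonder whether methionine shortage simply prevents luciferase synthesis, but induction in the starved DMSO wells would largely answer that.

What the check leaves unmeasured is endogenous ATF4 in starved cells. Its abundance also depends on transcription and protein turnover, which a 5′UTR reporter doesn't reproduce. And luciferase accumulates over the treatment, whereas ATF4 is so short lived that the blot mostly reflects the last stretch before lysis.

Would the stress be the same by then? The cells keep consuming whatever cystine and methionine remain from carryover or serum, so starvation can deepen over five hours. It should deepen faster with more cells per millilitre, which could easily change between reporter wells and your big batch. That matters because ISRIB counters moderate eIF2α phosphorylation well but loses its effect when phosphorylation gets high. ATF4 could therefore escape late, or in the larger dishes, despite a flat reporter. Severe methionine shortage might instead limit ATF4 synthesis itself, so I can't confidently predict the band's strength. Still, if you call this lysate negative, you could reject a sensitive antibody for detecting real protein.

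I'd put down "probably above untreated, possibly approaching starvation alone; not a validated negative". I'm only moderately sure a raised band will remain, but confident that your check doesn't exclude one. Use tunicamycin with and without ISRIB as the sorting pair, and blot an aliquot of the actual starved batch with the old antibody before assigning its label.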